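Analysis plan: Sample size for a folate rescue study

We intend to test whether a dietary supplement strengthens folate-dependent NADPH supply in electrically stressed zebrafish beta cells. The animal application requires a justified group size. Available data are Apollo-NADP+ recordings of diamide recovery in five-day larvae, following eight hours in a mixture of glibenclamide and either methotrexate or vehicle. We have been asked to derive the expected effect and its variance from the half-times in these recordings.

Methotrexate was present for all eight hours in the existing recordings. That schedule can erase the folate signal, possibly by inhibiting NAD kinase before stress expands the NADP+ pool. An effect estimated from it could be near zero and would inflate the animal request. We will base the calculation on a new pilot.

Treatment. Larvae will receive 20 µM glibenclamide for eight hours, allowing adaptation, with 50 µM methotrexate or vehicle added only in the last hour. Starts will be staggered. Reference groups will comprise unstressed fish, eight-hour co-treatment and final-hour 200 µM UK5099. Each will contain 10 to 15 fish.

Acquisition. Five baseline minutes will precede five minutes of 10 mM diamide and ten of washout. We will verify that oxidation levels off and that unstressed larvae recover in approximately five minutes.

Endpoints. Phases will be fitted separately, without requiring return to baseline. The primary endpoint is the anisotropy shift, r(20 min) − r(5 min), because acute methotrexate is expected to make recovery less complete without detectably slowing it. Time to half of each larva's own recovery is secondary, and UK5099 should lengthen it.

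Quality checks. We will compare absolute baselines and the depth and speed of oxidation between groups. An unresponsive sensor variant must remain flat.

Calculation. The folate-dependent deficit is the mean shift with vehicle minus that with late methotrexate in stressed fish. Let d be the smallest worthwhile change in this deficit with supplementation, and s the pooled standard deviation of the shift. The four-group comparison of diet and inhibitor needs approximately 32s²/d² fish per group for 80% power at a two-sided 5% level.

Limits. The endpoint is pharmacological evidence of folate dependence. Any claim about NAD kinase will require NADP pool measurements, and a change of stressor or duration will require the timing to be established again.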